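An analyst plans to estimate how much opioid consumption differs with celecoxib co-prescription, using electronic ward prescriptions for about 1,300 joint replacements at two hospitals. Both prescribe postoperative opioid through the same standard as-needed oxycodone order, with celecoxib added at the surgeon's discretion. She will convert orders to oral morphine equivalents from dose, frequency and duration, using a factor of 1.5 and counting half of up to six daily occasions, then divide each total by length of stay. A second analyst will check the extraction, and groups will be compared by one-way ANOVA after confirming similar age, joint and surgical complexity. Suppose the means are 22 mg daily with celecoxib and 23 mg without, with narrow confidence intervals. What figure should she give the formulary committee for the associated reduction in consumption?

She should give no figure for reduced consumption, because these data do not measure it. The 1 mg daily gap is a difference in what was ordered, and is no evidence that celecoxib spares little opioid.

Counting half the permitted doses would be tolerable if both groups really took about that fraction. But with an as-needed order, celecoxib would act by making patients request fewer doses, which is exactly the quantity she has fixed. For example, a 5 mg oxycodone order becomes 5 × 3 × 1.5 = 22.5 mg of morphine equivalents daily, whether the patient took six doses or none. Since both groups receive the same order, their means are almost bound to agree. The narrow intervals reflect uniform prescribing and a large sample, and neither checking the extraction nor balancing the groups restores the missing information.

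She needs the doses actually given, from medication administration records or a chart review of a random sample, compared over a fixed postoperative window and allowing for surgeon and hospital.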